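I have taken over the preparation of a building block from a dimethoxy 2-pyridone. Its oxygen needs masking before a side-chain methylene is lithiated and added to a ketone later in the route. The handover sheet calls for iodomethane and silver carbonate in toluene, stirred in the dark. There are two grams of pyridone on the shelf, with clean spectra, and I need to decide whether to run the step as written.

Is there any reason to distrust silver here? It can send protection onto nitrogen in methoxy pyridones when the reagent is chloromethyl ethyl ether, possibly because that electrophile has oxocarbenium character. In that case I would start with DIPEA in DMF. My reagent is iodomethane, an ordinary alkyl halide, so the familiar preference for oxygen with silver in a non-polar solvent applies. I will follow the sheet in the hood, filter off the salts and purify. Routine NMR should show a new O-methyl carbon around 54 ppm, and then I can continue.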